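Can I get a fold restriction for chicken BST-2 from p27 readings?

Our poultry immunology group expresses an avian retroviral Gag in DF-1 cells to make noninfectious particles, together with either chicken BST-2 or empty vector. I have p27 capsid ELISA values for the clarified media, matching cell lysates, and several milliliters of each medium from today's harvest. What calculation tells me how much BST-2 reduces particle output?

Best answer: Simply dividing your current values could make chicken BST-2 look several times weaker than it is. The antibodies detect p27 whether or not it came from a particle. BST-2 holds particles at the cell surface while free antigen may keep escaping, until it forms most of what you measure. With HIV-1 p24, something like 5–8-fold in medium can stand for 20–40-fold in pellets. Findings are mixed across laboratories, and your cells may behave differently, so measure the gap yourself.

1. Set aside an aliquot of each medium as the input.
2. Centrifuge equal volumes of the rest for three hours at 23,000 g, keeping both pellet and liquid. Ultracentrifugation through 20% sucrose is an alternative that reduces soluble carryover.
3. Measure p27 in all three samples and convert to amounts for the volume spun. Pellet and liquid should total the input. Losing part of the tiny BST-2 pellet would inflate your answer.
4. Work out f = pellet p27 / input p27 separately for vector and BST-2.
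5. Calculate pellet ratio = medium ratio × f(vector) / f(BST-2), with both ratios written as vector over BST-2. Divide by the corresponding cellular Gag ratio, and report that value.
6. Blot a dilution series of the vector pellet beside the BST-2 pellet. The dilution giving equal capsid bands should agree with the unadjusted pellet ratio. Look for differences in Gag cleavage, because your kit may read the precursor poorly.

The two f values matter most. If they are close, unspun medium is adequate. If you cannot measure them, describe your result as a change in supernatant antigen and a probable lower bound on the particle effect, without quoting a percentage retained.

Even pellets track particle number only when Gag content per particle is similar. Should you later use an antagonist as the permissive condition, you will see only the restriction it relieves.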